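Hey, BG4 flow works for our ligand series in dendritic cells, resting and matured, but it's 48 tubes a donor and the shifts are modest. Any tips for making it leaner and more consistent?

I'd barcode the cells and stain them as pools. BG4's multilayer staining adds tube-to-tube variation that can rival a modest shift, and pooling gives treated and control cells identical antibody exposure.

After fixing and permeabilising, label each sample with an amine-reactive dye, such as Pacific Blue succinimidyl ester, for 20 minutes in protein-free buffer. Try 0, 0.2 and 2 µg/ml, then titrate until the peaks separate. Three levels of that and two of a second dye give six codes, turning 48 tubes into eight. Wash twice with BSA before pooling, and keep the dyes well away from the BG4 channel. Put a matched vehicle in every pool, even if that adds a pool or two, and swap the codes once to check for bias.

Then trim the design. Run full dose ranges on the first couple of donors, and take one non-toxic dose and time per ligand forward. Drop technical replicates except for vehicle, since extra donors tell you more. If barcoding is too much setup for the donors remaining, a V-bottom 96-well plate with a multichannel and master mixes saves much of the labour.

For consistency, use one BG4 lot in single-use aliquots and equal cell numbers per stain. A directly conjugated anti-FLAG removes a step, provided the signal stays adequate. Use Fc block, and if you're after DNA quadruplexes, try RNase A (100 µg/ml, 30 minutes at 37 °C), as removing RNA signal may widen the shift. A frozen batch of fixed vehicle and pyridostatin-treated cells makes a useful check on each run.

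Collect about 5,000 live singlets per sample and report median fluorescence relative to the vehicle in that pool. Normalise resting and matured cells separately, because maturation changes size and autofluorescence. Finally, run each ligand once without BG4, since some fluoresce enough to mimic a small shift.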